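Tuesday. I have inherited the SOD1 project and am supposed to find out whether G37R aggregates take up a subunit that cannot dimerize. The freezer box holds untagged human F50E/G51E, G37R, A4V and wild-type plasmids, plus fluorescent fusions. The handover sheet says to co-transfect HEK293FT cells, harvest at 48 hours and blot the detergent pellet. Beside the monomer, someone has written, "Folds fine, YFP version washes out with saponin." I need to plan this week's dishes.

I should fractionate the untagged monomer by itself before combining it with anything. Two days of overexpression in this line can make it about as insoluble as A4V, so following the sheet would probably give me a convincing band even if G37R did nothing.

That handwritten comment is tempting, but folding after purification says little about an overloaded cell. Saponin release only tells me that a tagged version can diffuse away. Neither tests what my detergent will leave behind.

So I will start with three conditions: monomer, wild type and A4V, at the intended expression level and harvest time. For each I will calculate pellet divided by supernatant. If the monomer is close to wild type, I can proceed.

More likely it will be high. I could try less DNA, with no guarantee, or another interface substitution, which would need fresh solubility and dimerization checks. Failing that, I need dishes with and without G37R at 24 and 48 hours. I cannot simply subtract the solo value, because co-expression might shift it. Any claim of association will need separate imaging with swapped tags.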